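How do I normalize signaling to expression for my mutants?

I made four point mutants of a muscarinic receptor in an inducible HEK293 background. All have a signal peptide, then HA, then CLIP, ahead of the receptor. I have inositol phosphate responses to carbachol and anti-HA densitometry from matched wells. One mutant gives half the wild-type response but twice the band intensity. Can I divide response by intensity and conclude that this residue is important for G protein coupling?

Remeasure expression before you divide. With those N-terminal tags, anti-HA can be blind to the mature, N-glycosylated receptor even in fully denatured samples, and that is often the bulk of it. A mutant that stalls during processing could give a stronger HA band while delivering less receptor to the surface. You would mistake a trafficking defect for a coupling defect.

1. Get an anti-SNAP antiserum that detects CLIP and make it your quantifying antibody. Everything else depends on this.
2. Collect parental cells and uninduced and induced cultures of each line. Also induce each line in the continuous presence of about 6 µM tunicamycin.
3. Lyse with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Spin out debris, heat in reducing sample buffer at 60–65 °C without boiling, and load duplicate 4–12% Bis-Tris gels, one for each antibody.
4. Assign the bands using anti-SNAP/CLIP, since an antibody that never sees mature receptor cannot show it disappearing. True bands are missing from the parental lane, and the mature one is replaced by a faster species under tunicamycin.
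5. After background subtraction, take total = (mature + immature) / loading control, and mature fraction = mature / (mature + immature).
6. Measure surface receptor with a cell-impermeant CLIP dye. Bright labeling in a line whose HA blot shows only the immature band suggests that anti-HA is missing receptor.

If the mutant has a low mature fraction and weak surface labeling, poor delivery may explain its response. To test coupling, adjust induction until surface levels match wild type and repeat the carbachol curves. This is safer than division because signaling need not scale linearly with receptor number.

The HA effect rests on limited, qualitative evidence and may not affect your antibody clone. If the duplicate blots show the same band patterns, your existing densitometry is usable.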